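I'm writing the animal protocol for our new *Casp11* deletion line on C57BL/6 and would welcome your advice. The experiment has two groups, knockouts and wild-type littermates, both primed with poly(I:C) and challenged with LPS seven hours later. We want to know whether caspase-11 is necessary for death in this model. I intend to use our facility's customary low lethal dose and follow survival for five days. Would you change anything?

Your dose fits your question. Low challenges cause trouble when rescue by a compound is offered as evidence that it inhibits caspase-11. Primed mice still need TLR4 to die at those doses, so the compound might be acting there. In your experiment, the deletion defines what has been removed, and you ask only whether death requires it. An additional requirement for TLR4 would leave that answer intact.

Confirm the genotypes and the loss of caspase-11 protein, and match the littermates for age and sex. Use one preparation of each reagent throughout, dose by body weight, and mix the genotypes within cages. Have someone unaware of genotype score the animals against preset humane endpoints for the full five days. Report final survival with Kaplan–Meier curves and a log-rank test.

If the wild-type mice succumb and most knockouts recover, conclude that caspase-11 is necessary for death under these conditions. A much stronger challenge would shrink the difference you want to see. Submit the protocol with your customary dose.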